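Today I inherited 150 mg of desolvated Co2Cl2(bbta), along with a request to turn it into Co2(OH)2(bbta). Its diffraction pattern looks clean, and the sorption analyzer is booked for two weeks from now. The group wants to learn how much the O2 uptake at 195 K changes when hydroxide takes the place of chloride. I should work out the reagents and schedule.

KOH has precedent, but what would convince me it had worked? I could see the chloride gone and the framework peaks intact, yet still be weighing a good deal of Co(OH)2. That would shrink the very improvement we want to measure.

The likely culprit is concentrated hydroxide, so excluding air would not help. Ammonia at 1 M gives √(1.8 × 10⁻⁵ × 1) M, or roughly 4 mM hydroxide, and makes more as it is used.

Days one to three are therefore for ammonia: 150 mL of 1 M aqueous solution at room temperature, filtered off and renewed every 24 hours, for three soaks altogether. Days four to six are for daily water changes, extended if the liquid remains basic. Then I rinse with methanol, activate under vacuum for 12 hours at 160 °C, and store under nitrogen.

Not every lab gets the same outcome, so I need my own evidence. I will request chlorine and CHN analyses and look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation.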